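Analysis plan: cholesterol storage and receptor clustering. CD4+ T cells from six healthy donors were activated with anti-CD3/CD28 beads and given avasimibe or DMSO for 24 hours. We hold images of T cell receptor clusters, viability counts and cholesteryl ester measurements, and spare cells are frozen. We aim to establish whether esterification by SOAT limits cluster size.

Ester depletion cannot settle this, because avasimibe also suppresses glucosylceramide synthase (GCS) in such cells, raising plasma membrane ceramide and lowering hexosylceramide roughly as much as the GCS inhibitor D-PDMP. As evidence is limited, we will measure both lipids against each donor's DMSO control.

We will then image clusters after vehicle, avasimibe, the GCS-sparing SOAT inhibitor pactimibe at matched ester depletion, and the selective GCS inhibitor eliglustat. D-PDMP's own off-target effects make a match with it inconclusive. We will favour SOAT if pactimibe reproduces the change with sphingolipids unaltered and eliglustat does not.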